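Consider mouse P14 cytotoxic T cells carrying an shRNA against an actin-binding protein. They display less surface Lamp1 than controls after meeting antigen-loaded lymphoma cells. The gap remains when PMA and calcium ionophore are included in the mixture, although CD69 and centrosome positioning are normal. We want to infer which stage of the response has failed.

Write the signal with drugs and targets approximately as L = B + D + T. Here B is background, D is secretion driven by drugs alone, and T is the addition elicited by targets.

Both D and T need working granules, but T also needs integrin-mediated contact, which the drugs cannot replace by bypassing the TCR. When D is modest, either failed contact or failed fusion therefore lowers L sharply. CD69 and centrosome polarisation can survive both, so they cannot decide between them.

Three unknowns require three measurements. Read Lamp1 at 90 minutes in unstimulated cells, with drugs alone (10 ng/mL PMA, 1 µM A23187), and with drugs plus targets. Then:

D = drugs alone − unstimulated

T = drugs plus targets − drugs alone

Reduced D suggests a secretory fault, provided control D is clearly positive. Selectively reduced T suggests faulty adhesion or possibly integrin pulling, so measure conjugates as a fraction of all T cells before studying granules.

Findings vary among laboratories. Check the premise by seeing whether 10 µg/mL LFA-1-blocking antibody removes T in your controls.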